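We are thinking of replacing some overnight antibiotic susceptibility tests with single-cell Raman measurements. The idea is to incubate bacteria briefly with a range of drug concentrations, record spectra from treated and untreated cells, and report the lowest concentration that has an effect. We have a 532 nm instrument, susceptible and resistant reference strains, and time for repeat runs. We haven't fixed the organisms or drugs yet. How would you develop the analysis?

Let the spread of individual cells determine the analysis for each organism and drug. In one susceptible laboratory E. coli strain, two hours of gentamicin or amoxicillin drives spectra in opposite directions, and about half the cells look unchanged near the minimum inhibitory concentration (MIC), the lowest dose that stops growth. An average understates that response. Ciprofloxacin moves the same strain only one way, so you need to see which pattern your own combinations give.

1. Treat a susceptible reference near and above its MIC. Record about 50 cells per dose and 50 untreated cells from the same strain and day.

2. Remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the control mean from each spectrum.

3. Plot treated and control cells on the first two principal components, without merging doses or days. If treated cells move to one side with a clear mean, try averaging or a threshold. If nothing moves, check signal quality and plate the cells to confirm drug activity. If they overshoot the controls on opposite sides, continue below.

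4. Assemble a separate library for each drug from control-subtracted spectra of susceptible cells, acquired at 532 nm for 15 seconds each. Mark untreated cells "no effect" and those at inhibitory doses "effect".

5. Fit a support vector machine classifier with a radial kernel to the full spectra.

6. Classify new treated cells individually and accept the majority answer. Start from the E. coli numbers, which are five treated cells and five controls for gentamicin or ciprofloxacin, and eleven of each for amoxicillin.

7. Repeat over doubling doses and note where the vote changes to "effect". That point falls around the MIC in the E. coli training strain. Its accuracy across strains is unsettled, so verify yours with a growth test.

Voting is workable, though it has yet to earn preference over averaging. Wherever you find two tails, run both on days withheld from training, include your resistant references, and put the one that calls susceptibility better into service.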